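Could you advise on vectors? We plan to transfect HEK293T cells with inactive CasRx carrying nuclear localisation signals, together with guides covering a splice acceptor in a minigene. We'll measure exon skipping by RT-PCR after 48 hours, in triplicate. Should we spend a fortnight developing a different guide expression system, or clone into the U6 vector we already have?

Whenever a tool is made in one place and used in another, I ask whether it gets there, because stranded components give misleading negatives. Plant researchers meet this when a chloroplast protein fails to reach its membrane in the dark, probably because insertion needs a light-driven gradient. With Cas13, U6 guides mostly remain in the nucleus, so cytoplasmic jobs such as blocking translation suffer and are better served by exported U1 guides.

That difficulty requires a target outside the nucleus. Yours is a pre-mRNA being spliced inside it, and your CasRx is directed there too. Guide, protein and target will share a compartment.

Use your U6 vector with the nuclear protein. Clone 23-nucleotide spacers after the direct repeat, include a non-targeting guide, and compare the fraction of skipped product across your triplicates as planned.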